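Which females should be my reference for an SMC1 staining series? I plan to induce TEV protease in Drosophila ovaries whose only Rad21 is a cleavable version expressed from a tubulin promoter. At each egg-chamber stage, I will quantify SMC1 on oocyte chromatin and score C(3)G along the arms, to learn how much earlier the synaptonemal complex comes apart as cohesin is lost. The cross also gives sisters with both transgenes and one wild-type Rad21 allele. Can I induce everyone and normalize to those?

Normalize to uninduced females of the same genotype. Your induced sisters also have their engineered Rad21 cut, and a wild-type allele protects the synaptonemal complex only partly. Expect disassembly roughly two to four stages early with no other Rad21, and about half that shift in the sisters, even though null/+ females are normal. Using the sisters as your reference would give the right direction but only about half the size.

Not every lab gets the same result, so test it in your flies. The figure of one half also describes complex timing, so don't use it to correct SMC1 intensities.

1. Split both engineered genotypes into induced and uninduced sets. Keep the induced heterozygotes as their own partial-loss group.
2. Add null/+ females, and females that express TEV without cleavable Rad21. If both match the uninduced baseline, neither halved dosage nor the protease alone explains your phenotype.
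3. Repeat with a second cleavage position and with deGradFP degradation of tagged Rad21. A shift in the same direction each time argues against harmful fragments, even if its size varies.
4. Stain and score all groups side by side, including the induced females with only engineered Rad21, with genotypes concealed.

Then judge SMC1 and C(3)G separately. If the TEV-only females shift, suspect toxicity and sort that out first. If the engineered-only females shift, while an adequate sample shows no change in either induced heterozygotes or TEV-only females, the sisters are a valid control for that readout. If the heterozygotes shift and TEV-only females stay normal, report the sisters as partial loss and keep uninduced females as your reference.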